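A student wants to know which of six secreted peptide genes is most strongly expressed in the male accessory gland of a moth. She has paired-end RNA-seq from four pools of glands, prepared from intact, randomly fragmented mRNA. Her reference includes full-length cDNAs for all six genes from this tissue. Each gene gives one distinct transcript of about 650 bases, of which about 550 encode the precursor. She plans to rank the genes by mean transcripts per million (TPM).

The coding sequence (CDS) fills about 85% of each transcript, leaving little room for untranslated regions (UTRs). To see why that matters, start with how reads arise.

1. Fragmentation yields more pieces from longer and more numerous molecules. Depth, meaning aligned bases divided by length, therefore estimates relative copy number.

2. Let the CDS have length C and depth c, and let the UTRs have total length U and mean depth u. Whole-transcript depth is (Cc + Uu)/(C + U). Ordinary TPM is roughly proportional to this.

3. Peptide-coding RNA is measured by c. Dividing by c shows that whole-transcript depth misstates it by the factor f + (1 − f)(u/c), where f = C/(C + U).

4. That factor becomes large when a short CDS sits beside a long, much more deeply covered 3′ UTR, as in some peptide genes. A barely produced peptide can then rank near the top. The remedy would be to rank on one million times c divided by the summed CDS depths of all coding genes.

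5. Here f is about 0.85. Even doubled UTR depth would give a factor of only 1.15. These UTRs are also shorter than a typical library fragment, so nearly every fragment overlaps the CDS. Because the lengths come from full-length cDNAs from the gland, they do not depend on an automatic annotation. The factor is close to one, and ordinary TPM is appropriate.

The student should go ahead as planned. In each pool, she divides each transcript's fragment count by its effective length, divides that rate by the sum of all transcripts' rates, and multiplies by one million. She then averages the four pools and sorts the six genes. The result ranks their RNA abundance, while the amounts secreted also depend on translation, processing and stability.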